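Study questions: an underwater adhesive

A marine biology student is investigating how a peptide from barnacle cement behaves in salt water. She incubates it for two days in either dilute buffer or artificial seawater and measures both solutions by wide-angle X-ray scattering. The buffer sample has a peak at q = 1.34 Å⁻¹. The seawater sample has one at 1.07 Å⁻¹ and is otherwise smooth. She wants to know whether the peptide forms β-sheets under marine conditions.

**Do these curves show that seawater prevents β-sheet formation?**

They do not. Applying d = 2π/q gives 4.7 Å in buffer and 5.9 Å in seawater, which shows that the packing differs. Whether strands produce their usual reflection depends on the full lattice, so β-sheet fibrils can be present without it.

**What might the 5.9 Å distance represent?**

It may be lamination, the repeat between stacked sheets, which can be smaller than the commonly quoted 8–12 Å. That reading is an analogy with a small number of peptide families. She could test it by diffraction from aligned fibrils.

**How should she settle her question?**

She should take amide I infrared spectra in D₂O after removing trifluoroacetate, reproducing the salts, concentration, acidity, counterion and incubation time. She should also seek fibrils by cryo-electron microscopy and small-angle scattering. Fibrils and a strong, narrow band near 1620 cm⁻¹ would justify reporting differently packed β-sheets in seawater. If that band is missing, she should consider other conformations.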